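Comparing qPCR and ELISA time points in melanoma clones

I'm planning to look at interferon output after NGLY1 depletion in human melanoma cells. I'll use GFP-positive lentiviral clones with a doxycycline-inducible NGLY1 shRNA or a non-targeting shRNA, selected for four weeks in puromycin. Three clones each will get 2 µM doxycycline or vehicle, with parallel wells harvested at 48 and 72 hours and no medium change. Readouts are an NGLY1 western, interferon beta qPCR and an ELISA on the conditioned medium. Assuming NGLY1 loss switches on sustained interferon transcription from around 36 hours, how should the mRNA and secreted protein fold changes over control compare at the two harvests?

After doxycycline arrives, a cell makes hairpin, gradually loses NGLY1 and starts transcribing interferon beta at about 36 hours. The short-lived mRNA approaches a plateau within hours, while secreted protein collects in the unchanged medium for roughly 12 hours by the first harvest and 36 by the second.

The cell might also sense the hairpin itself. However, short, endogenously processed hairpins are usually weak triggers, and the induced non-targeting clones would reveal a general response. A sequence-specific effect would escape that control, but is unlikely to rival genuine sustained induction. Uptake and decay of interferon could flatten its accumulation, although reversing the trend would require secretion to fall substantially.

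The mRNA fold change should therefore be similar at both harvests, while the protein fold change should lag behind it and rise by 72 hours. Excess protein should increase roughly threefold, but its fold change will rise less because controls also accumulate protein. For illustration, tenfold mRNA induction with constant cell numbers and stable protein gives about 3-fold protein at 48 hours and 5.5-fold at 72. If control medium falls below the ELISA's quantification limit, concentrations should be reported instead of ratios.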